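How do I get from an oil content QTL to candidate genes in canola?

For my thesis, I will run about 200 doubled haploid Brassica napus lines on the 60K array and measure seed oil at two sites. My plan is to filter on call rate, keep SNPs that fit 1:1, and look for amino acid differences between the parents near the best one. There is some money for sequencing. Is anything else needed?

Best answer: Keep the markers you were going to discard. A SNP can fit 1:1 and place a QTL correctly even though one parent has lost that C segment and carries a duplicate of its A homoeologue instead. The surrounding markers fail, your filter removes them, and you end up seeking amino acid changes in absent genes.

This is known from one A05-for-C05 replacement, and its frequency is unsettled. The following route works, though it has not been shown to beat others.

1. Most importantly, sort the raw calls by position and look for a run that fails in one parent and about half the progeny. Label each line present or absent for the whole run, even if a few SNPs inside it call well. Compare oil content between the groups.

2. Sanger sequence an amplicon within the run from both parents, away from the well-behaved probes, with primers that bind A and C. The intact parent must give double peaks at several bases that distinguish the subgenomes, or you need new primers. Only one subgenome in the other parent supports loss, but does not explain the clean SNP or show duplication. Double peaks there leave the decision to read depth, since a duplicated A copy can carry some C-type bases.

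3. Get roughly tenfold long-read coverage of the suspect parent and map it to the intact parent's assembly, excluding secondary alignments. Divide each region's depth by its chromosome average. Replacement gives about zero for the lost segment and two for its homoeologue, against one elsewhere.

4. Find where reads change subgenome using subgenome-specific 15-mers, then amplify and sequence both junctions. Try any junction assay on known heterozygotes, which it may confuse with homozygotes.

If neighbouring calls and both parents' depths are normal, follow your original plan. If a copy is gone, genotype its presence and treat both the deleted and duplicated genes as candidates.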